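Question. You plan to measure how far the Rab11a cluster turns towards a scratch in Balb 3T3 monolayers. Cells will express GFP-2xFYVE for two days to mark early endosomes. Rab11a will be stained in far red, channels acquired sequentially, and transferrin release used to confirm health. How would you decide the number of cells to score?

Model answer. Bleed-through is little concern, since the channels are well separated and acquired sequentially. More important, every scored cell lives with a measuring tool attached to its machinery. Such tools can erase the feature under study, which replication cannot restore. Electrically pacing cultured heart cells, for instance, can hide genetic differences in beat duration, probably by pre-empting a natural voltage drift.

Here the probe ties up PI3P, so a pilot would yield nearly meaningless angles, wrongly suggesting weak polarity and a need for more cells.

Expressed 2xFYVE can mimic Vps34 inhibition and abolish the pericentriolar Rab11a cluster. Transferrin release stays normal, and picking dimmer cells is no safeguard. Run the pilot in probe-free monolayers, staining endogenous EEA1, Rab11a and γ-tubulin after fixation. Measure angles from confocal stacks, then calculate cell and replicate numbers from the variation within and between those cultures.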